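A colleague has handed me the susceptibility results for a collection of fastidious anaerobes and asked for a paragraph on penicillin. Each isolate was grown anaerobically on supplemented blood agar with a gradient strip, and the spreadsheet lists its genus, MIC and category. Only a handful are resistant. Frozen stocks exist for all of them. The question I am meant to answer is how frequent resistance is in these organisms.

My answer depends on whether the rows marked susceptible really are. Strips tend to give low penicillin MICs in such organisms, and could hide something like half the resistance. A confidence interval would cover only sampling error. The size of the shortfall rests on little evidence, so I cannot simply double the count. I have to measure it.

I need agar dilution on the susceptible isolates, either all of them or a random sample, alongside the resistant handful. That means doubling dilutions across the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. I will spot about 100,000 colony-forming units, include reference strains and drug-free controls, and read after 48 hours anaerobically, keeping the breakpoint unchanged.

If I sample, my estimate is p + (1 − p)q. Here p is the fraction of the collection that was strip-resistant and confirmed, and q is the fraction of retested susceptibles that prove resistant.

If nobody can pour the plates, my paragraph must say that susceptible results were unconfirmed and the true frequency may be substantially higher.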